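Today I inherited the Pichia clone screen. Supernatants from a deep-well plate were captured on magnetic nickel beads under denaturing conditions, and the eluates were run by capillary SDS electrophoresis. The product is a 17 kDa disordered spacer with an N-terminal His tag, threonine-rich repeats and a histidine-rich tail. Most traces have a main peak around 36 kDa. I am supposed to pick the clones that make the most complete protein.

I cannot rank by that peak until I know what it contains. A capillary sieves proteins much as a gel does, so O-glycans could make a clipped spacer appear larger than the whole chain should. The beads do not reassure me either, since the tail's histidines might retain a tagless piece even when unfolded. I will run representative eluates on a gel, compare tag and target blots, and request Edman sequencing of the corresponding band. I also need C-terminal evidence. Meanwhile, I will label the peak "apparently 36 kDa, possibly truncated."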